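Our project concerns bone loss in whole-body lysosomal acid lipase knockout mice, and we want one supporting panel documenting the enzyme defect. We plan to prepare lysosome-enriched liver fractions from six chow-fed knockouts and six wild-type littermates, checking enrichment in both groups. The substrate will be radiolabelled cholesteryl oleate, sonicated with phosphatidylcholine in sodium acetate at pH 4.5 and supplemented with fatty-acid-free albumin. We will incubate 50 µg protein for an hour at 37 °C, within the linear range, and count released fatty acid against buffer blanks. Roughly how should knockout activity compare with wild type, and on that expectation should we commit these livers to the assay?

I am measuring cholesteryl ester hydrolysis at pH 4.5, where lysosomal acid lipase is the dominant enzyme in liver. Wild-type fractions should give a clear signal and knockouts very little, unless something else supplies the activity or distorts the comparison.

Could another hydrolase fill the gap? Carboxylesterases and hormone-sensitive lipase work best near neutrality, so the acidic buffer and lysosomal enrichment both count against them. Knockout livers accumulate macrophages, but in a whole-body knockout those lack the enzyme too. Lysosomal phospholipases may attack the phosphatidylcholine, but the fatty acid they release is unlabelled. The massive ester storage in these mice itself tells me that nothing substitutes effectively.

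That storage is my strongest candidate for a misleading result, since it occurs even on chow. Lipid-laden lysosomes may float during fractionation, though checking enrichment in both groups should reveal a seriously depleted preparation. Stored ester may also enter the assay and dilute the radiolabel, lowering the apparent activity in knockouts alone, and buffer blanks would not correct for that. This would matter if I were measuring a partial deficiency or trying to distinguish 2% from 10% residual activity. Here the gene is disrupted and the panel only documents the resulting defect, so dilution could at worst deepen a loss that is already real and large.

Linearity is established, albumin takes up the released fatty acid, and six animals per group is ample for an effect of this size.

I expect knockout activity to be roughly a tenth of wild type or less, possibly close to the blanks, although that figure is an estimate. I see little risk of wasting the livers and would commit them to the assay as planned.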